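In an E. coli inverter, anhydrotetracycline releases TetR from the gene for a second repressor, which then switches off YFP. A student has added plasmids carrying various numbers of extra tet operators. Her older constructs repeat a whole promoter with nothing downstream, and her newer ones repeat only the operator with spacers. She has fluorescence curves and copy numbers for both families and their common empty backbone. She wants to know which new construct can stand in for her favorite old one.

Each curve arises from competition for a limited pool of TetR. Repressor held on the extra plasmid is unavailable to the circuit, so fluorescence reflects how many added sites are occupied.

First, write the amount held as B = Nθ. Here θ is average occupancy, and N is repeats × operators per repeat × plasmids per cell.

Second, let occupancy depend on context. At a given free TetR level, expect θ to be higher for bare operators than for operators in promoters. A promoter can initiate transcription with nothing downstream, and this may hinder binding. The mechanism is unproven, and spacing may also matter.

Third, set the amounts held equal, since a replacement must leave the circuit the same free TetR. This gives N(bare) = N(promoter) × θ(promoter)/θ(bare). The occupancy ratio should be below one, so the replacement needs fewer operators. Simply matching counts would remove extra TetR, increase leak of the second repressor and switch YFP off at lower inducer concentrations.

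Fourth, use the curves to find the match, because no established value exists for that ratio. Fit f(I) = αk + kKⁿ/(Kⁿ + Iⁿ), in which I is inducer concentration, αk is the floor, k is the span, K is the midpoint and n is steepness. Test lower doses wherever the upper plateau is missed, and assign no K to a nearly flat response.

Fifth, graph K, the floor and the fold change, (1 + α)/α, against N for each family, with the empty backbone at zero. Moderate sequestration can improve an inverter's fold change while heavy sequestration flattens it, so fold change alone may give a false match.

Finally, read off the bare count that reproduces the favorite's K, and confirm that its floor and fold change also agree. Choose the shortest construct that passes, and verify its length by digest after passaging.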